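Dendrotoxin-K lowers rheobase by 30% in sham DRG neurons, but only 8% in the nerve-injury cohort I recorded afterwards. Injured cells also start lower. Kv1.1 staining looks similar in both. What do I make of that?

Your best bet is that injury has reduced functional Kv1.1 current, which would explain both the lower starting rheobase and the smaller toxin effect. Similar staining fits, since it doesn't distinguish working surface channels from internal or inactive protein.

The catch is that you recorded the injured cohort later, so weakened toxin could mimic this. Dendrotoxin aliquots may lose potency within weeks even when frozen, so check when yours were dissolved. Interleave a few sham and injured cells using the same aliquot of that stock. If shams still drop about 30%, the toxin is fine. Otherwise, repeat with newly dissolved toxin. Match soma sizes too, because sampling smaller neurons could produce both differences, and check that your current steps resolve changes at low rheobase.

If the difference holds, measure dendrotoxin-K-sensitive current density near -40 mV. A reduction supports functional loss, while preserved current points toward other conductances now setting rheobase.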